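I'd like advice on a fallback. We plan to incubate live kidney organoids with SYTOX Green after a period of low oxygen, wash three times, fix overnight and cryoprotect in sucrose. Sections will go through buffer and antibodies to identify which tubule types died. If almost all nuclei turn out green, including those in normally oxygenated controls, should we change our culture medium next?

Your readout asks a noncovalent label to remember which cells took it up, long after the conditions that made it selective have gone. When a label can still change hands, processing can deliver it to innocent neighbors. Protein chemists meet this with disulfide-linked probes, which can hop from their target to a partner subunit and make the partner look like a target too.

For you, the unintended recipients would be nuclei that were alive until fixation. Their labeling would inflate death, conceal differences between tubule types and cast blame on a perfectly good medium.

In tumor slices, SYTOX Green can hold its distribution through fixation and cutting, yet stain all nuclei once sections are hydrated. Residual dye probably reaches cells that no longer exclude it. The evidence is qualitative, and organoids need their own check.

Leave the medium alone until you have imaged a spare section air-dried, without buffer or mountant, and again after wetting at the same settings. Newly green nuclei would reveal the problem. If they appear, photograph every section dry first, immunostain it, and align the images by outlines and lumens. Score death only from the dry photograph.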